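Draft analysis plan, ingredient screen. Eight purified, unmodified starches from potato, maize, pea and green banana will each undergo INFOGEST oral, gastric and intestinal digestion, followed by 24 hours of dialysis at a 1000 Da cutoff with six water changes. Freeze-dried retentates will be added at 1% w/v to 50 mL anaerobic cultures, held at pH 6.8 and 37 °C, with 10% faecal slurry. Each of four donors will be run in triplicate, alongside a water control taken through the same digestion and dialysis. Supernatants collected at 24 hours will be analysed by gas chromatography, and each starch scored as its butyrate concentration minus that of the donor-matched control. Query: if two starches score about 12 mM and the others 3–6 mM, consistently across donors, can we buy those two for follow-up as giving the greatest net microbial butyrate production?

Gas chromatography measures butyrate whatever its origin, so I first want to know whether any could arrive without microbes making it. Subtracting the control works if each starch culture starts with essentially the same butyrate as that control, so I need to follow what goes into each vessel. The medium and slurry are matched within a donor. The enzymes and bile also appear in the water control, because you take it through the same digestion and dialysis. That leaves the ingredient itself. A fermented food or a butyrylated starch could bring its own supply, and I would then want starting concentrations before trusting dialysis to have removed it. Yours are purified and unmodified, so they contain no meaningful butyrate, and digesting them releases sugars and dextrins. The excess at 24 hours must essentially have been made in the culture.

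Could the ranking still be an accident of conditions? You hold pH at 6.8, so unequal acidification is excluded, and a lead of twofold or more in all four donors is hard to attribute to analytical scatter. Some butyrate may be consumed, but net accumulation is the outcome you chose.

So yes, I would buy those two on the plan as written. Describe them as giving the greatest net microbial butyrate production at 24 hours for equal masses of digested retentate.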